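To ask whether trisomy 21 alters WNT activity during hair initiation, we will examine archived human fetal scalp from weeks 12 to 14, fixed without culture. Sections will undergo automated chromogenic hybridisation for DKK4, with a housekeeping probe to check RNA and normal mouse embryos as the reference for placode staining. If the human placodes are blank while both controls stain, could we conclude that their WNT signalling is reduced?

**Review:** The affected tissue and its normal reference come from different species. A pathway can be active in both while a given target is expressed in only one, so an ordinary species difference can pass for a defect. Here you would attribute to trisomy a blank that unaffected scalp would probably give as well. Neither control addresses this, or shows that the human DKK4 probe works.

Normal, uncultured human fetal placodes have essentially no DKK4 detectable in situ, although they express other WNT targets. The explanation is unknown. Trisomic tissue would need its own examination, but you cannot measure a decrease from a baseline that is already at background.

Please add unaffected human scalp matched for age and processing, identify placodes with EDAR or SHH, and compare WNT targets that are expressed in them, such as LEF1. If you retain DKK4, treat fresh human explants for about 20 hours with 250 ng/mL WNT3A plus 500 ng/mL RSPO2, or with vehicle, and process them like the archive. Staining in stimulated explants, beside blank EDAR-positive native placodes, would justify saying only that DKK4 is below detection.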